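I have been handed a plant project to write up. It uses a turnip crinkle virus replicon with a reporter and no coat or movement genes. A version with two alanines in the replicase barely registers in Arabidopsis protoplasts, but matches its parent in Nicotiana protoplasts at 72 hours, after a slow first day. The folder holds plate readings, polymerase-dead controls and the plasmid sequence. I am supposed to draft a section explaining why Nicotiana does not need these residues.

The slow start followed by full recovery catches my eye, particularly as the only sequence on file comes from the plasmid. Nobody has looked at what was replicating in Nicotiana on day three. A sluggish mutant might catch up, but rare revertants could also have overtaken it inside the protoplasts. Then both plants would need these residues, and I would be explaining a tolerance that does not exist. The dead controls cannot settle this, because they never copy anything.

So the draft waits until I have sequenced RNA from the Nicotiana cells.

I will repeat the transfection, set aside some transcript, and take RNA with each reading at 4, 12, 24, 48 and 72 hours. After DNase treatment, I will run RT-PCR across the two codons, with a tube lacking reverse transcriptase to catch surviving template. The input and everything with signal go for sequencing.

I need the chromatograms themselves, since base calls hide mixtures and partial revertants. For every changed position, I will divide the wildtype peak height by the sum of the peak heights. A clean early trace could still conceal 10 to 20 percent wildtype. I also need replicon RNA to be well above the dead control, or I may just be reading the inoculum. Failing that, I will use later samples or the minus strand.

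If wildtype gains ground, I will report reversion and a cost in both plants, and drop those readings as fitness values. Restoring two codons may take several changes, so stray parental template is a real alternative. I will repeat from a new, verified colony.

If the alanines stay, I will cover the replicon with overlapping amplicons to look for compensatory changes. Even with stable sequence, I cannot claim tolerance unless that early lag disappears on repetition. I should also compare the parent's amplification between species, since a general defect could vanish below detection in Arabidopsis. Little is known about how common takeover is, so the traces will have to decide.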